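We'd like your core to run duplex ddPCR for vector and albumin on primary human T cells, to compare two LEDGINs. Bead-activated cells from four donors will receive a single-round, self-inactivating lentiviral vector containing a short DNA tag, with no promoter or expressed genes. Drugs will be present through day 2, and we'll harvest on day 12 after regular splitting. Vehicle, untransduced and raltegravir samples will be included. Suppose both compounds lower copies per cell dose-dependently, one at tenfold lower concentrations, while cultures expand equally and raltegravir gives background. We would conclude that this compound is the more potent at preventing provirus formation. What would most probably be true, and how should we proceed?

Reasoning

The claim concerns provirus formation, and the readout is vector DNA per albumin copy on day 12. I first wonder whether that DNA is really integrated, since ddPCR also counts episomes and carried-over plasmid. However, activated T cells divide many times over this period, diluting both. Raltegravir permits reverse transcription and increases episomal circles, so its background signal is good evidence that unintegrated DNA has cleared in these very cultures.

Next, could copy number change between integration and harvest? LEDGINs can redirect residual integration away from active genes and favour silent proviruses. That would distort a fluorescent reporter or drug selection, but ddPCR counts silent and active copies alike. With no promoter or expressed gene, there is also no vector product to help or harm the cells. Occasional insertions could affect growth, but are unlikely to shift a polyclonal population much in twelve days. Equal expansion further argues against differential toxicity.

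LEDGINs also have a potent late effect on particle maturation, which often dominates their antiviral activity. Here, though, they are applied to target cells receiving already formed, single-round particles, so that effect has no opportunity to operate. Could integration resume after the drugs are removed on day 2? Most integration-competent complexes should have integrated or decayed by then in activated cells, and raltegravir remaining at background argues against substantial late escape. Albumin should be a stable reference in primary cells, and I see little reason for either compound to alter it.

I am fairly confident that the straightforward interpretation would be right: the compound active at tenfold lower concentrations is more potent at preventing provirus formation under these conditions. Go ahead with the duplex ddPCR as planned, normalising to each donor's vehicle and comparing the fitted half-maximal concentrations across the four donors.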